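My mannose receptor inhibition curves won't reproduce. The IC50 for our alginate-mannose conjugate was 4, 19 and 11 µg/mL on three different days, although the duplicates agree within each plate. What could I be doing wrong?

My first suspect is the alginate associating with the calcium in your binding buffer. Invisible microgels change the available mannose with each preparation, and duplicates from one dilution series share that error. Dissolve the conjugate overnight without calcium, freeze single-use aliquots, and make the dilutions in calcium-free buffer. Add calcium last with the receptor, using identical mixing and timing and the lowest level that supports good binding, often 1 to 2 mM.

Next comes daily variation in receptor activity or coating, which shifts the IC50. Use single-use receptor aliquots at a concentration giving about half-maximal binding, coat plates as one batch, and fix the incubation time, temperature and pH.

Also check the fits, since poorly defined plateaus can move an IC50 severalfold. Refit your existing data against each plate's uninhibited and blank wells, and use about ten threefold dilutions next time.

To distinguish these, run three independently prepared conjugate series on one plate beside soluble mannan, and repeat on another day. Disagreement within the plate implicates preparation, while both inhibitors shifting together implicates the assay. Also spin a sample in assay buffer at 15,000 g for ten minutes, as lost potency in the supernatant indicates aggregates. Include unconjugated alginate to catch nonspecific inhibition.

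If some drift remains, report potency relative to mannan on the same plate. About twofold variation between days is ordinary.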